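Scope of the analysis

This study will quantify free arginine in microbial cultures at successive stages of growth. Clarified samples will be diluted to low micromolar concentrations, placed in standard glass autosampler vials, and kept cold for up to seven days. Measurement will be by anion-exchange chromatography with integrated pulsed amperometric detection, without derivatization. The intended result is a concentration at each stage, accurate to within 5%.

Before assuming adsorptive loss, we will test containers for added signal. Unwashed glass produces a peak overlapping weakly retained arginine, worth around 0.5 µmol/L initially and a few µmol/L after a cold week, an increase that fresh calibrants miss. Because these estimates are tentative, water from every vial type will be injected immediately and after seven days of refrigeration. Its apparent arginine, b, predicts a bias of 100 × b/C percent at true in-vial concentration C. Polypropylene will replace glass throughout, and results will be accepted only where C exceeds 20b.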